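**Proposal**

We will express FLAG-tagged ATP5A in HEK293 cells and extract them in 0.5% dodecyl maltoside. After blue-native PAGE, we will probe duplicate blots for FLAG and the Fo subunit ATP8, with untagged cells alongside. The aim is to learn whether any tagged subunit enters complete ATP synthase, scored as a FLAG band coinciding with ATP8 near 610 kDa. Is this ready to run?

**Review**

I considered whether the complex would hold together, because fractionation can pull off weakly attached parts and understate association. Coomassie G-250 can indeed remove F1 from Fo on these gels, so measuring the assembled fraction calls for high-resolution clear-native PAGE.

For that splitting to mislead, however, the conclusion must rest on the proportions of the bands or on the origin of free F1. You ask only whether any tag reaches the complete enzyme. Dissociation is partial, so it leaves holoenzyme to examine, and it cannot put a tag into a complex that lacked one. Some signal may move to about 390 kDa without changing your answer.

The plan is ready. Keep the blue-native gel, and score the 610 kDa band as proposed.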